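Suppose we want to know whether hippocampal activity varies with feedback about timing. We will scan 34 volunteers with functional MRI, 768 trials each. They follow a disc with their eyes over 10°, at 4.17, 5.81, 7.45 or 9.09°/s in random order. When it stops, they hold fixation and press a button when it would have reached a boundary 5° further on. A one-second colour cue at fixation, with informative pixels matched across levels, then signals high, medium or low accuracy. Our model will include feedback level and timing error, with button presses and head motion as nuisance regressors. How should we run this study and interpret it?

The four speeds give tracking periods of about 1.1–2.4 seconds and target intervals of 1.20, 0.86, 0.67 and 0.55 seconds. Timing scatter of roughly 10–20% means typical errors about twice as large at the slowest speed. Fixed millisecond thresholds would therefore link feedback to speed, but thresholds proportional to the interval largely remove this.

Feedback also derives from error, so the regressors will correlate. Stepped feedback remains separable from a smooth error term, with reduced precision, and roughly 250 trials per level in 34 people provides substantial data.

The haemodynamic response peaks after about five seconds, blending tracking, response and cue. Differences between feedback levels remain estimable because levels vary across trials, although their origin within a trial is less certain.

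The study is workable. At roughly five to six seconds per trial, allow 65–80 minutes, split into runs with jittered gaps. Scale feedback windows to populate all levels, counterbalance colours, monitor fixation, and model speed and absolute error alongside feedback. Test the contrast in a predefined hippocampal region across participants. A reliable difference would show that activity varies with feedback level beyond modelled error, without distinguishing timing updates from reward or surprise.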